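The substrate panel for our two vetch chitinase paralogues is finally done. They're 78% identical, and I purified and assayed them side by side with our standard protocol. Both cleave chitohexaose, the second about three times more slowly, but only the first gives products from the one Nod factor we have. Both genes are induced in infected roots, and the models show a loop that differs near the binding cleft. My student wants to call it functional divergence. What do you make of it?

Your student may well be right, but for now I'd write that the paralogues differ in activity towards the Nod factor tested, under your conditions. Functional divergence suggests different roles in the plant, and induction of both genes neither establishes nor excludes that.

The main question is whether the second enzyme discriminates against Nod factor, is just slower, or is poorly suited to your protocol. If the first gives a large product peak, you would easily have seen a third as much. If that peak is near the detection limit, the negative tells you little.

I'd proceed in this order:

1. Put a limit on the negative. Run the second enzyme at ten times the concentration, sampling at 1, 4 and 24 hours, alongside a dilution series of the first and a no-enzyme control. Check that it still cleaves chitohexaose at the end, and repeat with an independent preparation.
2. Vary the conditions. Extraction at pH 8 and assay at pH 5 can sometimes hide Nod factor cleavage while sparing oligomer cleavage. Extract both at pH 7.5, provided that is well away from their isoelectric points. Immediately mix each eluate with an equal volume of glycerol, adjust to pH 7, and assay fresh at pH 5 and 7.
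3. Compare each enzyme's ratio of Nod factor to chitohexaose initial rates, which cancels differences in the fraction of active protein. A tenfold gap at both pH values would convince me.
4. Test the unmodified chitin oligomer matching your Nod factor's length, if it wasn't in the panel. The second enzyme may simply need a longer chain. Try to borrow another Nod factor too, ideally from the vetch symbiont, since it may prefer different decorations.
5. Swap the loop in both directions if you want a mechanism. At 78% identity there are dozens of other differences, so the loop is only a candidate. Gaining Nod factor cleavage would be much stronger evidence than losing it.

If the first three steps hold up, you can claim divergent substrate specificity, which is a good result in itself. To claim different biological roles, you would want separate knockouts or knockdowns, scored for Nod factor breakdown and infection. A cheaper first look is paralogue-specific qPCR after Nod factor, rhizobial and fungal treatments.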